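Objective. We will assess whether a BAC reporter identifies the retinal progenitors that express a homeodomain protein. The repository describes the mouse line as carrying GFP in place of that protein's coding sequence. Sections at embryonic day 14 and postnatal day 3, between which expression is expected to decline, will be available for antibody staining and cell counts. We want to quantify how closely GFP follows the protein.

Eligibility of overlap. A retained native fragment could create a GFP fusion that our antibody detects, making double labelling uninformative. Because this occurs with Lhx4::EGFP and an LHX4 polyclonal, we will check our own reagents first. We will sequence the junction between 5′ untranslated region and GFP primers and compare retained residues with the immunogen. We will also stain transgenic and nontransgenic sections in one batch without anti-GFP. Suspected recognition will be tested by staining other cells expressing either the fusion or plain GFP.

Interim analysis. An independent progenitor marker will be paired with the homeodomain protein in nontransgenics and with GFP in age-matched transgenics, accounting for any other cell types it labels. Composition will be double-positive cells divided by protein- or GFP-positive cells. Coverage will be double-positive cells divided by marker-positive cells. We will compare both fractions at each stage and interpret agreement at the population level only, since animals and stains differ.

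Decision. Direct overlap will enter the analysis only if the reporter lacks the antibody's epitopes and staining matches the nontransgenic pattern.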